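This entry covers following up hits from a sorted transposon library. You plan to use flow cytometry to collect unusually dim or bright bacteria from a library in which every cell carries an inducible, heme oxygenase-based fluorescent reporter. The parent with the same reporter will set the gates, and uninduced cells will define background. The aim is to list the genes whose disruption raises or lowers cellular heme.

Retest every key hit chemically in an empty-vector background before assigning its direction. A heme-degrading reporter can leave a normally heme-rich mutant with less heme than its parent. I favor unequal sensitivity to heme consumption as the explanation, though that is a personal view.

1. Prepare reporter-free mutant and parent, and introduce the empty vector. Uninduced cells cannot substitute, because they still produce oxygenase.
2. Grow these beside induced and uninduced reporter cultures, with about four biological replicates. Keep medium, heme supply and harvest time equal so that they do not confound the comparison.
3. Measure porphyrin fluorescence after hot oxalic acid treatment in all groups, subtracting unheated blanks and dividing by biomass. Assaying only the sorted clones could faithfully confirm a reversed difference.
4. Calculate the three mutant-to-parent ratios separately for each hit, since one well-behaved mutant cannot vouch for another.
5. Continue cytometry for hits whose ratios agree, as the reporter is sound for them under those conditions. Enter each gene on the list according to its empty-vector ratio.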